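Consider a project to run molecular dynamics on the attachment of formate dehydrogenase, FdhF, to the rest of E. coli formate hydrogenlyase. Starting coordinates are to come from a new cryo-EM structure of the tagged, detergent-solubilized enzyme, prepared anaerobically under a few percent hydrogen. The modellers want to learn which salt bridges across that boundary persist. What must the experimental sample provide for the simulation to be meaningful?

Simulating an interface requires coordinates, which require particles carrying both partners. Anaerobic purification under hydrogen removes essentially all FdhF, however active the product, so it cannot supply them. Air purification retains some, while impairing the [NiFe] site and cutting hydrogen uptake about 20-fold.

Weaker binding by the reduced complex is the leading explanation, ahead of release through other chamber handling or an artificial strengthening of the contact by oxidation. Each leaves the air preparation as the one with an interface to model.

Therefore purify in air, verify FdhF, and present the simulated salt bridges as those of the air-exposed complex.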